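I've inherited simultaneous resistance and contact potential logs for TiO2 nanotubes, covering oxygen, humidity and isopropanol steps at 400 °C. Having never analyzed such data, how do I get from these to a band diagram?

Use resistance to estimate the change in band bending, contact potential to get the change in work function, and their difference to get the change in electron affinity.

- Check the probe's sign convention first. Adding oxygen should raise both resistance and work function, and 1 mV corresponds to 1 meV.
- Correct for drift, average each settled plateau, and reference it to the preceding baseline, R₀.
- Calculate the band bending change as kT ln(R/R₀), with kT = 58 meV at 400 °C. A tenfold resistance drop means 134 meV less bending.
- Subtract that from the work function change. Expect a small remainder for dry oxygen and larger ones for water and isopropanol, which form surface dipoles.
- Draw one panel per gas, with a flat Fermi level, the bulk conduction band slightly above it, and a gap of 3.2 eV for anatase or 3.0 eV for rutile. Bend both bands upward at the surface, and put the vacuum level one electron affinity above the conduction band edge.

The logs give only changes, so label the starting bending as assumed, unless a nitrogen segment provides an approximate flat band reference.

Start with the oxygen steps, plotting work function against ln R. A slope near 58 meV supports the conversion, but check the wall thickness too. Walls of 10 to 20 nm may be fully depleted, in which case draw nearly flat bands shifting relative to the Fermi level.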